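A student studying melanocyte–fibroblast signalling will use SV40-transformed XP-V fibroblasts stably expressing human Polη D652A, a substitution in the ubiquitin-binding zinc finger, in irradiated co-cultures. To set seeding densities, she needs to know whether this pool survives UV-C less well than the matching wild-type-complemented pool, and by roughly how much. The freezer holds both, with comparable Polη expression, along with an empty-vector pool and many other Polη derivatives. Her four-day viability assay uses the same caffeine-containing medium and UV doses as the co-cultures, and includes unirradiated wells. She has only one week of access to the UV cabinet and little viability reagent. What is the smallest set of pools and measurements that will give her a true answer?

We can't safely take the size of the effect from the mutation. D652A impairs ubiquitin binding, but the catalytic domain and PCNA-binding motifs remain, so substantial rescue is plausible, especially with stable overexpression. She has to measure it against the wild-type pool, and comparable expression removes the most obvious unfairness in that comparison.

Could the assay hide a difference? XP-V cells are only mildly UV-sensitive without caffeine, but her medium contains it. Four days can miss late reproductive death, and a viability signal mixes killing with arrest. That would matter if we wanted clonogenic survival, but seeding densities depend on how much living fibroblast remains under her conditions. Unequal plating, growth or caffeine tolerance could also mimic UV sensitivity, although dividing each pool's signal by its own unirradiated wells largely takes care of that.

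The tempting addition is the empty vector. If the two pools came out alike, it would tell us whether the mutant rescues fully or these conditions barely demand Polη. We would need that to make a claim about the zinc finger. But her doses and medium are those of the co-cultures, so either explanation leads to the same seeding decision. If the pools differ, she has her correction without it. The other derivatives likewise address mechanism, and even a peculiarity of this pool belongs in the answer, since these are the cells she will use.

Plating, overnight attachment and four days of recovery fit the week once, so her reagent is best spent on replicate wells.

She should run only the D652A and wild-type pools, side by side in triplicate, unirradiated and at the co-culture UV doses, with medium blanks and one reading on day four. Normalize each pool to its own unirradiated wells and use the mutant-to-wild-type ratio at each dose to set seeding. We can be fairly confident this will reveal, and roughly size, any difference large enough to matter.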